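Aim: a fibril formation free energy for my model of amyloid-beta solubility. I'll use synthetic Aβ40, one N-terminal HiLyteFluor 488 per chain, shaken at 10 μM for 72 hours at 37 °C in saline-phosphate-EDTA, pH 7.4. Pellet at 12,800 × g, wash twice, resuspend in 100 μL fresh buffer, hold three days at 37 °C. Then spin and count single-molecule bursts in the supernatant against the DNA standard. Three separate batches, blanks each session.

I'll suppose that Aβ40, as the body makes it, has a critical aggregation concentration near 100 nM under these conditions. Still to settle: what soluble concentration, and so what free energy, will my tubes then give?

Let's follow one peptide. At 10 μM it is about a hundredfold supersaturated, so 72 hours of shaking will very probably put it in a fibril. Every neighbour also carries a bulky, charged dye, and we should ask whether that spoils the packing. However, the stabilising contacts come mainly from the central and C-terminal residues, while the dye sits on a usually flexible N-terminus outside that core. A tenfold solubility shift would take about 6 kJ/mol per chain. A peripheral dye more plausibly causes roughly twofold or less, which is under 2 kJ/mol, even if it alters aggregation speed.

Our peptide next goes through two brief washes, which remove free monomer but leave plenty of fibril. In fresh buffer, chains leave and rejoin the ends until the rates balance. Is three days enough? Reaching 100 nM in 100 μL takes only 10 pmol, or 1% of the peptide in 100 μL of starting mixture. With rough values of 10⁵ M⁻¹ s⁻¹ for elongation and 0.1–1 nM ends in shaken material, we get a relaxation time of hours to about a day, so we should be near equilibrium.

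Finally, a released peptide stays in the supernatant and is diluted to roughly 100 pM for counting. It could stick to a wall or be accompanied by small fibrils that escaped the modest spin. Those fragments give rare, bright bursts and add little to the event count, while prompt measurement with low-binding surfaces limits loss. Even a 30% counting error against the DNA standard costs less than 1 kJ/mol.

We should therefore expect about 100 nM soluble peptide after correcting for dilution, within roughly twofold. With a 1 M standard state at 310 K, ΔG° = RT ln(10⁻⁷), or about −42 kJ/mol (−10 kcal/mol) per monomer added, give or take roughly 2 kJ/mol. That is a reasonable value for your model.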